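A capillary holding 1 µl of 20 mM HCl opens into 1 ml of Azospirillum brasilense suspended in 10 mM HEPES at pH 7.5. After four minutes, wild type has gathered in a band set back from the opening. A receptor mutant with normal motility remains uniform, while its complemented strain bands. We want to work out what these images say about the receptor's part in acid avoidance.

A late band reflects both the local gradient and any change in background pH. When the background falls substantially, a missing band cannot establish failed navigation. That fall is approximately the mixed acid concentration divided by buffer capacity. Even complete emptying of this capillary gives 20 × 1/1001, or 0.02 mM. The buffer absorbs roughly 6 mM per pH unit, so the shift is about 0.003 units. Only the local gradient remains. Compare band intensities across replicate cultures as usual, and read reproducible loss and rescue as showing that avoidance here requires the receptor.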